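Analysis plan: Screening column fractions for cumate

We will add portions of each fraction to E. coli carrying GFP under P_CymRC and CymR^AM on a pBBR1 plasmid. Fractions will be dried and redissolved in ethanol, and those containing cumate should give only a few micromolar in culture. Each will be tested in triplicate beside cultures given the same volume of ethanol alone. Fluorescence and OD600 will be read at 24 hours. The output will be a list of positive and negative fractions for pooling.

The evolved repressor will be used unchanged. Its S110G and A171V substitutions raise background and narrow the titration range, which calls for restoring both residues when an experiment needs a low off state or graded expression. This screen needs only a yes or no at a low dose, where the evolved circuit responds strongly, and the ethanol cultures account for its background. For each well, we will calculate (fluorescence − blank fluorescence)/(OD600 − blank OD600). Fractions whose replicates clearly exceed the ethanol controls will be scored positive and pooled.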